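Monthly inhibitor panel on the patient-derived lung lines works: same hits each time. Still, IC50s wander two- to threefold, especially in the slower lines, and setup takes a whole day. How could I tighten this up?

My best bet is that the lines complete different numbers of doublings each month, which shifts IC50 even when sensitivity is unchanged. With stable hits, your assay is sound and only needs tuning.

1. Read an extra plate at dosing and calculate GR50 and GRmax, which correct for growth rate. Extend slow lines to five or six days so controls double about twice without reaching confluence.

2. Standardize the starting cells. Bank a large batch, use the same passage after thawing, harvest at 70 to 80% confluence and reserve one serum lot.

3. Make several months of dilutions at once as sealed, single-use DMSO plates at -80°C. This removes both dilution variability and hours of setup. Warm them before unsealing, since DMSO absorbs water.

4. Seed with a bulk dispenser or electronic multichannel, remixing often, and rest plates for 20 minutes before incubating for even settling. If you can borrow a D300e or Echo, use it for dosing in 384-well plates.

5. Report area under the curve too, since IC50 is unstable when a curve plateaus near 50%.

To prioritize, look at your old runs. If most drugs shift together within a line, suspect growth or seeding. If one drug shifts across all lines, suspect its stock or dilution. Run the old and new methods side by side once to keep your earlier data comparable.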